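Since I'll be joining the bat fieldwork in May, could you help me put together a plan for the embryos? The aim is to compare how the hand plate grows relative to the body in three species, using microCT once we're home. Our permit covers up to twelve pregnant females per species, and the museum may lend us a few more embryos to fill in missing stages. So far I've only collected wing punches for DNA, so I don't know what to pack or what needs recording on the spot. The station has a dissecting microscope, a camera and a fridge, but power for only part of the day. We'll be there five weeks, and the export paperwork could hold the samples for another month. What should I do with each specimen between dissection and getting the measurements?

I'd fix the embryos in 10% neutral buffered formalin, keep them in it through export, and stain at home. It needs no refrigeration, and most museum embryos are also formalin fixed.

Dissect promptly in PBS and save yolk sac in 95% ethanol for DNA. Before fixing, photograph each embryo side on with a scale, then the hand plate face on. Record species, mother's ID, date, site, crown-rump length, fixation time and stage, using the Cretekos Carollia system. Use ten to twenty volumes of fixative, opening the abdomen of large fetuses, and change it the next day. Store shaded and never frozen.

Pack fine forceps, spring scissors, dishes, a spoon, PBS tablets, leakproof vials, pencil labels, gloves, goggles, a battery lamp and spare batteries. Confirm formalin shipping rules beforehand.

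At home, rinse, stain in buffered Lugol's (about 1% total iodine salts and iodine) for one to several days depending on size, and scan in 1% agarose at 5 to 10 microns. Shrinkage varies between labs and tissues, so trial one embryo first and check both hand plate and body against your photographs. Compare log hand plate size against log body size across species.

Most bats carry one embryo and many breed synchronously, so spread captures across the five weeks, staging as you go. Get the museum's permission before staining loans, and expect extra shrinkage from their ethanol storage. Ask how each was fixed, since Bouin's can shrink and distort young embryos considerably, which could mimic a growth difference. Compare loans with your own embryos wherever species and stage overlap, and run the analysis with and without them.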